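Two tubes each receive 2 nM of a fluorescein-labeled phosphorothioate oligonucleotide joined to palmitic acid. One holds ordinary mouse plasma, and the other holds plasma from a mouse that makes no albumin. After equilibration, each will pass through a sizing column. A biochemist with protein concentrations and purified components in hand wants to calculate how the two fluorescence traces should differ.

Let F be the free probe concentration. Trace probe leaves nearly all sites empty, so a carrier with site concentration C holds F × C/Kd. Writing w = C/Kd, conservation gives total probe = F(1 + Σw). Each carrier therefore holds the fraction w/(1 + Σw).

The column separates by size, so each peak sums all carriers in its window. An albumin-sized peak consequently cannot prove albumin binding.

Deleting albumin removes one term, and the survivors divide the probe according to their weights. Listing only palmitate binders forces the answer to be lipoproteins. However, albumin-sized histidine-rich glycoprotein (HRG) binds the backbone tightly. With illustrative weights of 300 for HRG and 60 for all lipoproteins, 300/361, or about 83%, remains at 60–80 kDa. Doubling both weights barely changes this.

Thus, measure Kd with and without palmitate, including HRG and transferrin, insert each plasma's concentrations, and sum by window. The derivation fails if sites saturate or complexes separate during the run. HRG's role has little direct support, so verify it in whole plasma by depletion and add-back.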